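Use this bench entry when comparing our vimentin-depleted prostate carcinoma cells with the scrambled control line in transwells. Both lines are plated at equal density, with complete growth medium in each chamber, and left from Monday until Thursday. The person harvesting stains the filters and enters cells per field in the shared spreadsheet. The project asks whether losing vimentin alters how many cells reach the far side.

1. Retain every lower well. During long runs in serum, cells can cross and drop off, so a poorly anchored line may cross more yet give ordinary filter counts.
2. Count the underside, the well floor, and viable cells pelleted from the lower medium, because all three populations lie beyond the filter.
3. Scale field averages by surface area over field area, since the floor is much larger than the filter.
4. Compare underside and lower-well totals separately and summed before judging crossing. The filter alone shows only which cells stayed attached.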